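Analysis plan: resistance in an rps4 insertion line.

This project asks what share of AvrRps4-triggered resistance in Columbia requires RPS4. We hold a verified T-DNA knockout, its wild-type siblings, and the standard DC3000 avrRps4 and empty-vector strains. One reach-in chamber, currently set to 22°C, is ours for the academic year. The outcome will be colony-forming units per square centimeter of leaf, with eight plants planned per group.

Each count arises from bacterial multiplication opposed by every defense active in that leaf. A knockout thus reveals only the protection that other genes cannot supply. In Columbia, SNC1 and other backup activity can cover for RPS4 at 22°C but fail by 24°C. Using our current setting alone could make an important receptor appear unnecessary.

**Primary condition.** Plants will be kept at 24°C from sowing through final sampling. Separate batches at 22°C will alternate with these in the chamber, and both conditions will be repeated independently. This doubles as our local check, which is needed because the window derives from a single laboratory and reports from others are inconsistent. We will stay well below 28°C, where wild type also becomes susceptible.

**Fixed conditions.** A probe among the leaves will record temperature continuously. All batches will have eight hours of light at 120 µmol photons/m²/s and 70% humidity. At four weeks, each genotype will be infiltrated with each strain at 5×10⁴ CFU/mL, and leaves will be plated that day and two and four days later.

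**Estimate.** Within each batch and day, we will compute:

Protection = mean log10 CFU (empty vector) − mean log10 CFU (avrRps4).

Contribution = sibling protection − knockout protection.

Our primary result will be the day-4 contribution at 24°C, shown alongside total sibling protection.

**Decision rules.** Strong, matching protection in both genotypes will trigger a slightly warmer batch. Absent protection in the siblings will prompt checks for excess heat and technical failure. Depressed empty-vector counts in the knockout will be interpreted as heightened basal defense.

**Follow-up.** If the knockout resists only when cool, we will assay wild type, rps4, snc1 and rps4 snc1 at both settings. We expect SNC1 to explain only part of the compensation, so RPS4B is another candidate.

**Reporting.** Every estimate will carry its accession and temperature. A null will be worded as "not detectably required at this temperature."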